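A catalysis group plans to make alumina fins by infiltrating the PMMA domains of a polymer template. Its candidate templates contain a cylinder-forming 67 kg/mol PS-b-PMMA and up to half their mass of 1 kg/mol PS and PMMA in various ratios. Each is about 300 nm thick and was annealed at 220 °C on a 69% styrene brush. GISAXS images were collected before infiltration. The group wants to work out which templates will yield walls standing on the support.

The pattern follows from domain shape and orientation, so we derive those in turn.

Start with a mass balance. If h is the homopolymer fraction, and f and s are the PS fractions of copolymer and homopolymer, total PS is (1 − h)f + hs. Expect cylinders to give way to lamellae below roughly 0.46 to 0.60, depending on the additive ratio. Order is generally best near h = 0.5 to 0.6, although adding only PMMA brings disorder just above one half.

Next consider the substrate, which decides the outcome. Neat lamellae need a brush with 55 to 60% styrene to stand, so the obvious reasoning rejects every template here. However, short chains have many ends for their mass, and ends favor a hard wall. Keeping an abundant short homopolymer from the substrate should therefore be costly.

In a cylinder blend, lying flat excludes the minority PMMA but lets PS and its homopolymer cover the PS-rich brush, which compensates. In a lamellar blend, lying flat excludes much more PMMA homopolymer, whereas standing admits both. We thus expect horizontal cylinders and mostly vertical lamellae, even across 300 nm.

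Now convert these arrangements into scattering. Vertical lamellae of period d repeat sideways, giving in-plane peaks at integer multiples of q* = 2π/d. Random orientations spread intensity into a ring. Horizontal lamellae scatter along the surface normal, where the beamstop can hide them. Horizontal hexagonal cylinders have first-order reflections 30° above the film plane, with an in-plane component q* cos 30° = (√3/2)q*. Mistaking this for q* inflates the period by about 15%.

The procedure is therefore to track q* from low loading, select lamellar blends with integer peaks and no ring, and confirm by cross-sectional microscopy that the walls reach the support. Substrate enrichment remains an inference from one system, so different brushes, longer additives or much thinner films require a fresh orientation check.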